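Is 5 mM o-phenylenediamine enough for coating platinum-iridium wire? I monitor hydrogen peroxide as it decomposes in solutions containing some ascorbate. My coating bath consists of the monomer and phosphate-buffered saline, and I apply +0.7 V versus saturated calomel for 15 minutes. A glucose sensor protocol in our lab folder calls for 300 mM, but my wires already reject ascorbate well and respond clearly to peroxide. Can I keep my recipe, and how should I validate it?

Yes, you can keep it, provided it passes the normal barrier checks. The film limits its own growth as it insulates the wire, and a few millimolar monomer usually seals it well.

High monomer concentration matters when glucose oxidase is dissolved in the bath and has to be caught in the growing polymer. A dilute bath can then yield an excellent barrier containing little active enzyme, so good ascorbate rejection conceals a poor glucose sensor. Laboratories have had mixed results on that point, and anyone making such sensors should check glucose response against 300 mM controls.

Your bath contains only monomer and buffer, and you detect peroxide directly at the metal. With no enzyme to capture, that reason for using 300 mM does not apply. Validate several wires in the usual way.

1. Before coating, record each clean wire's background-subtracted current for 1 mM ascorbate and for a few lower concentrations at your working potential.
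2. Deposit the film from fresh 5 mM monomer as you do now. Rinse it and let the background settle.
3. Repeat the ascorbate measurements and divide coated current by bare current. Around 0.1–0.3% at 1 mM indicates a good barrier. Look at the lower concentrations separately, because the response is not linear.
4. Calibrate hydrogen peroxide across your working range, and confirm that the slope is adequate and reproducible between wires.
5. Divide the ascorbate current by the peroxide current at the concentrations you expect, including the lowest peroxide level you need to follow. Accept the wire if that error is within your tolerance.
6. Repeat the checks after a typical session to see whether the coating has held up.

Rely on these measurements, since a rapid fall in deposition current does not predict blocking. If the wires pass, carry on with 5 mM.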